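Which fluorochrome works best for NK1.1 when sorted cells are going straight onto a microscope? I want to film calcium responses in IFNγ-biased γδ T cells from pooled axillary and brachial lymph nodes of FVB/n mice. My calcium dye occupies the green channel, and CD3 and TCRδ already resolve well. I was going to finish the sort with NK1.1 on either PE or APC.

Put CD27 in that channel, and sort live CD27⁺ γδ T cells without requiring NK1.1. Although NK1.1 tracks the IFNγ-biased CD27⁺ subset in C57BL/6J mice, it is higher on the IL-17-biased CD27⁻ subset in FVB/n nodes. With either fluorochrome, you would be enriching the wrong cells for your movies. Draw the CD27 gate from a fluorescence-minus-one control. The evidence for this switch is still slim, and CD27 only enriches, so stimulate leftover positive and negative cells and compare their IFNγ and IL-17A staining before you start filming.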